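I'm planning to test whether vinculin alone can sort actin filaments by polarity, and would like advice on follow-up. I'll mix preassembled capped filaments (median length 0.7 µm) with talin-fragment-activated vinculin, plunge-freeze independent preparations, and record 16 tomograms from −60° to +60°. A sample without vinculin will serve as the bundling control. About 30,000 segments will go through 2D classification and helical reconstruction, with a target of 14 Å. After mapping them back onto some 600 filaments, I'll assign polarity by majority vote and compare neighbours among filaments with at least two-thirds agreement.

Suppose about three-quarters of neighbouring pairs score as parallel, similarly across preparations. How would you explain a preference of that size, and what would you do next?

Let's put the baseline on the board first. Randomly oriented neighbours would be parallel half the time, so 75% means odds of three to one. The filaments are preassembled and capped, which largely removes growth as a source of shared polarity, and blotting flow can align their axes but has little means of telling barbed ends from pointed ones.

Could the missing wedge create the excess? Neighbours share an orientation, so they could share errors. Random mistakes, though, pull us towards 50%. To manufacture 75% from randomly polarised filaments, we would need a directional bias that assigns about 85% of similarly oriented filaments the same way. The wedge blurs some orientations more than others, but has no inherent preference for either end. At 14 Å, with roughly 50 segments voting per filament, polarity should be readable, and poor views should mostly fail our agreement threshold. Such a large bias is unlikely, and we can check by plotting the parallel fraction against angle to the tilt axis and comparing similarly oriented filaments from different bundles, which should give about 50%.

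We would therefore read this as a real, moderate preference for parallel packing by activated vinculin, provided the control stays unbundled. The likeliest explanation is that vinculin tail dimers can bridge both arrangements but fit parallel filaments somewhat better. At equilibrium, three to one corresponds to only about 1.1 kT per filament pair, although it could equally reflect faster capture of parallel partners that then become trapped.

Next, we would compare spacing and crossbridge density in parallel and antiparallel pairs, and test the isolated tail and dimerisation mutants to locate the preference. Fluorescence imaging of polarity-marked filaments would then give us an independent measurement and show whether parallel pairs form more readily or last longer.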